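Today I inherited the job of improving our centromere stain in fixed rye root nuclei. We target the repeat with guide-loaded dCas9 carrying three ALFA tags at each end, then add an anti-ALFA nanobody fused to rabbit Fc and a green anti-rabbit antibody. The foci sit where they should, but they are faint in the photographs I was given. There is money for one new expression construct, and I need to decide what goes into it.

I will spend the money on six tags at each terminus. With these two antibody layers, brightness tracks copy number almost proportionally from three tags to twelve, so our cautious design gives up about half the available signal. Merely inserting short linkers would gain nothing measurable. Twelve per end would overshoot, giving weaker labelling and more background. Support for these figures is limited to an abundant plant repeat, so I will stain with the old and new proteins at equal concentration and compare foci and background at identical exposure.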